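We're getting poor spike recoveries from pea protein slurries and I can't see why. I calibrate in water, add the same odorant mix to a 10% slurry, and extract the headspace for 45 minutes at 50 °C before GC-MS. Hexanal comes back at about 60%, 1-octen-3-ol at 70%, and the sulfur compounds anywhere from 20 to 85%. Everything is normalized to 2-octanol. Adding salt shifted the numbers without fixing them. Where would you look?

Look first at the water calibration. Pea protein and residual lipid hold back each odorant differently, so 2-octanol cannot correct for them all, and salt just shifts the partitioning again.

Run standard additions in the slurry at four or five levels and compare the slopes with those in water. Include unspiked slurry, since native hexanal can be substantial. Straight but shallower lines indicate a matrix effect that calibration in slurry will handle. Labeled internal standards, especially for hexanal and the key sulfur compounds, are better still. Equilibrate all spikes for the same time in sealed vials.

The worst sulfur losses may also be chemical, because thiols oxidize, and thiols, disulfides and trisulfides exchange with protein sulfur groups. Compare vials held for zero, one and four hours after spiking. If recovery keeps falling, prepare each just before analysis, flush with nitrogen before spiking, and try 35 to 40 °C for 15 to 20 minutes. That also limits fresh hexanal formation. Thiols that still disappear may need derivatization.

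If you use SPME and the addition lines curve, suspect competition on the fiber. Shorten the extraction and dilute to 2 to 5% solids, which also reduces binding, often with surprisingly little loss of signal.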